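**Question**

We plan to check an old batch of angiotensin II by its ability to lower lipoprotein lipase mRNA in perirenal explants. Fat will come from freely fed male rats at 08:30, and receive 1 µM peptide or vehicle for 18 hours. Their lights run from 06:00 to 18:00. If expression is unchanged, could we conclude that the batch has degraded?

**Best answer**

Your detector is living material sampled partway through a cycle, and whatever state it has reached can persist into the assay. Winter cereals offer a comparison: freezing tests on leaves predict plant survival better in late winter than just after cold hardening, possibly because natural frosts condition the membranes.

Your cycle is daily. If the fat is unreceptive when removed, good peptide will look dead, so that result wouldn't establish degradation.

Even in fed rats, suppression is undetectable with collection at lights-on or mid-dark, whereas it appears 6 or 12 hours after lights-on. This probably reflects the abundance of phospholipase C β4, which passes on the signal. The evidence is limited, and your two and a half hours is untested and near an unresponsive time. Collect at 12:00, with food available to the end. Split each rat's fat among vehicle, old peptide and fresh peptide. Blame the old batch only if it fails where the fresh one works.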